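To make an RNA visible in living cells, you can use a fluorescent protein that is destroyed unless the RNA shelters it. No RNA should mean no light. But drive production too hard and the cells shine anyway, probably because they can't clear the protein quickly enough. Your positive and negative samples now look much alike.

The general point is that a distinction which depends on the cell controlling a protein can vanish when there's too much of it.

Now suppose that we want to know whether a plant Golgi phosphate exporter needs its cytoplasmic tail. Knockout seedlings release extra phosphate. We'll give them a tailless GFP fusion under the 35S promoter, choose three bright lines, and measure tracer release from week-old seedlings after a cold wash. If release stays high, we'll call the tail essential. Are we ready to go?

Notice that we're again relying on the cell to control a protein while supplying enough to overwhelm that control. The reporter had to be cleared, and our exporter has to stay in the Golgi. With the full-length protein in great excess, a little reaches the plasma membrane, where it probably releases phosphate. If the tailless version does so too, we could call a dispensable tail essential.

So we aren't ready. Overexpression can raise efflux as much as deletion, even in plants that grow well and show mainly Golgi fluorescence. And whereas the reporter can be tuned for best contrast, our level is dictated by the plant. Put both tailless and full-length fusions under the native promoter, take at least two lines each, and check their transcripts. Set the bright lines aside as a gain-of-function experiment, and judge the tail by whether the native-level lines restore wild-type efflux.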